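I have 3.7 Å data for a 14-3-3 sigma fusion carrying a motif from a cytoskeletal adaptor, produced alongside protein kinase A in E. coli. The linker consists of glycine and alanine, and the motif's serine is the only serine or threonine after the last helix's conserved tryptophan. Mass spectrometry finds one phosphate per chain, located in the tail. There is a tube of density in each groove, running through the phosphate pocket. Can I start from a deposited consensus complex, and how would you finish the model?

Yes, start from the deposited complex. The reason for caution with some fusions is that the kinase can apparently modify an additional serine in the linker, using arginines that follow it. That stretch may then occupy the groove in reverse and pass for the intended motif in a blurry map.

Your tail offers only one residue that could be modified this way, and the mass spectrometry places the phosphate in that tail. A rival linker site therefore cannot form, and you need neither a set of competing assignments nor a new construct.

Superpose the reference on each of your subunits and transfer its peptide coordinates. Change the side chains to match your motif, keeping the phosphoserine in the conserved pocket and the chain in its usual direction. Delete residues that extend beyond the density. Refine with restraints suited to 3.7 Å, including noncrystallographic symmetry where appropriate, and then inspect omit maps and geometry.

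Connect the linker only where you can see it, bearing in mind that tails often reach a neighboring dimer. Report the motif's serine as the bound residue.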